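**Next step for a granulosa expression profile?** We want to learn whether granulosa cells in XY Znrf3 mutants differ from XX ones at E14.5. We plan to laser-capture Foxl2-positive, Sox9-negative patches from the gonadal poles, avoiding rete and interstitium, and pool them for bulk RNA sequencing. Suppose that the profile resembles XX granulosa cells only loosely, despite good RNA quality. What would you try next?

**Best answer.** Start with how cells qualify for collection. You're selecting in a mutant by criteria established in normal tissue. If another population meets them, its properties get attributed to the one you wanted. Someone collecting rat spleen T cells by CD4, following mouse practice, would likewise collect marginal zone B cells, which carry CD4 in rats.

Your patches probably include supporting-like cells. Their transcripts would make a mixture look like one abnormal kind of granulosa cell, and deeper bulk sequencing wouldn't tell you which you had.

In this mutant, that population expands, expresses Foxl2 and appears to extend into the poles, so avoiding the rete doesn't avoid it. First co-stain spare sections for Foxl2, Sox9 and Pax8, scoring any Pax8 above negative-control background, since the Foxl2-rich cells are the faintest. This should indicate how mixed the patches are, but only provisionally, because no known marker separates the types cleanly. Then run single-cell RNA sequencing on individual gonads, with XX and XY controls of the same stage and strain. Separate supporting-like cells and precursors by clustering, and compare only the granulosa cells between genotypes.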